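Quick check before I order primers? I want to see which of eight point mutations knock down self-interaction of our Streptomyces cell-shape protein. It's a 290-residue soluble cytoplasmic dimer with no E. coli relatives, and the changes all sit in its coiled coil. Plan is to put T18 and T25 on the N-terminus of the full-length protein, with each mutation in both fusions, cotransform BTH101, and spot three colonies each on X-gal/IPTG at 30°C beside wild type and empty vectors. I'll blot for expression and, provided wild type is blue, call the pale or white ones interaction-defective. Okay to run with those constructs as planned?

A soluble cytoplasmic protein of this size suits the assay, and without E. coli relatives there is little reason to expect a host subunit to compete with or bridge your fusions. Putting each mutation in both partners also avoids a wild-type helix rescuing a damaged one.

Once made, the fusions can pair as T18 with T18, T25 with T25, or one of each, and only mixed pairs signal. If like pairs dominated, or the N-terminal tags were badly placed, wild type would be weak too, so your requirement that it be blue largely covers that. A second contact surface could keep a mutant blue, but that would be a fair answer about self-interaction of the full-length protein. X-gal may likewise hide modest defects, which limits what blue means without undermining your calls on pale colonies.

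Next, the reconstituted cyclase makes cAMP, which switches on lacZ. It also stimulates the lac promoters driving the fusions in the standard vectors. In BTH101, a mutant that cannot interact may therefore make less protein precisely because it cannot interact. A faint blot from a white colony could lead you to discard a real interface mutant as unstable. I am confident about that feedback, though its size will vary, and it affects only how you prepare the blot samples.

So yes, order the primers and run those constructs as planned. Just grow the cultures for the blot with added cAMP as well as IPTG, so that expression no longer depends on interaction. Pale or white mutants with both fusions at roughly wild-type levels can reasonably be called interaction-defective in this assay.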